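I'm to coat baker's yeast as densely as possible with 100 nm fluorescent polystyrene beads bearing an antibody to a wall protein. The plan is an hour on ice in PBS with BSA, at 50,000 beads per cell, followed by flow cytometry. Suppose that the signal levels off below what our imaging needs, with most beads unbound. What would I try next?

I would be judging the surface after exposing it to just one lot of suspension. When particles are unequal, a target can collect the few sticky ones and then stop gaining, long before it is full.

Magnetic nanobeads on human blood cells can stall at about half of capacity, possibly for that reason. I can only suspect it for yeast, but blaming scarce antigen could make me drop a good antibody.

Since free beads needn't be usable beads, my next move would be fresh ones. I'd pellet the yeast, discard the supernatant and repeat the same dose for up to five rounds, with an antigen-negative strain alongside. Another tube would stay in its original suspension throughout. Depletion should show as a specific gain only with replacement. If fresh beads add nothing, I'll accept the first plateau, and otherwise I'll keep replacing them until the signal stops rising.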